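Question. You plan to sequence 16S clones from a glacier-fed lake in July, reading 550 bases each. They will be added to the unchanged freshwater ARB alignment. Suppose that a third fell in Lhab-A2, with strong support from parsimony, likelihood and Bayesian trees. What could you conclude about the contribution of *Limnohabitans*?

Model answer. The three analyses have a single foundation. Methods with a weakness in common make the same mistake, so unanimity overstates the evidence. Similarly, clearing, death staining and colony counts can all miss a yeast's change of shape beside a killer strain, because each detects only inhibition or death.

Here the foundation is the alignment and its labels. Few bases separate these genera, and no tree algorithm can expose misaligned ones. Lhab-A2 appears to include both *Limnohabitans* and *Polaromonas* relatives, so calling that whole third *Limnohabitans* could overcount it. Habitat cannot decide, since both occur in mountain lakes.

I could report only Comamonadaceae labelled Lhab-A2. To go further, I would add near-full-length cultured references for all neighbouring genera, including *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*, remove the gaps, and realign references and clones together. I would rebuild the trees, repeat with everything trimmed to 550 bases, and count only clones that remain supported within *Limnohabitans* at both lengths.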